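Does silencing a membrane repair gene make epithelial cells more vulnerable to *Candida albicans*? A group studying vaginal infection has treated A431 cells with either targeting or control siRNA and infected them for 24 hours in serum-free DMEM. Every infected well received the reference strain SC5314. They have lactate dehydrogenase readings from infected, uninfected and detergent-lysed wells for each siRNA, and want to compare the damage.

Fungal damage depends on hyphae and their candidalysin, so the medium must let the infecting strain filament. Serum-free DMEM often fails that requirement for clinical vaginal isolates, which calls for RPMI-1640. Here the only strain is SC5314, which filaments and causes reproducible damage in DMEM, so the usual analysis applies.

Each infected reading combines spontaneous leakage with fungal injury, while detergent reveals the total releasable enzyme. Percent damage is therefore 100 × (infected − uninfected)/(lysed − uninfected). Calculate it with each siRNA's own controls and compare across independent experiments.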